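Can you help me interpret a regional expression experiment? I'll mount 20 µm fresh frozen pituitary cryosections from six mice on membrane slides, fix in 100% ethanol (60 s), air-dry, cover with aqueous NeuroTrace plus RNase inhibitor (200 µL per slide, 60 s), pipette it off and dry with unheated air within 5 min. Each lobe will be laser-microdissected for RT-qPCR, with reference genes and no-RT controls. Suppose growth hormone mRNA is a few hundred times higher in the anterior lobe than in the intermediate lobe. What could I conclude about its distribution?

Let's start with how far RNA could travel. Ethanol precipitates it without crosslinking, so some could escape during aqueous staining. Taking a rough diffusion coefficient of 10 µm²/s, we get about 50 µm in a minute and 100 µm during drying, comparable to the intermediate lobe's width. However, a section holds only around 0.05 µL against 200 µL of stain, so escaped RNA is mostly diluted and pipetted away. Any that settles next door shrinks the contrast, so transfer cannot explain our large ratio.

Could the smaller intermediate sample simply yield less intact RNA? A few hundredfold is about eight PCR cycles. Both lobes share the same brief, inhibitor-protected treatment, and our reference genes would reveal a loss that large.

Now we turn the ratio around. The intermediate signal is roughly 0.3% of the anterior signal, so about one anterior cell per 300 collected, or slight RNA carryover, could supply all of it.

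We can conclude that growth hormone mRNA is strongly concentrated in the anterior lobe relative to the intermediate lobe, as expected from the location of somatotrophs. The true contrast may be greater still, and the trace signal need not represent expression by intermediate lobe cells.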